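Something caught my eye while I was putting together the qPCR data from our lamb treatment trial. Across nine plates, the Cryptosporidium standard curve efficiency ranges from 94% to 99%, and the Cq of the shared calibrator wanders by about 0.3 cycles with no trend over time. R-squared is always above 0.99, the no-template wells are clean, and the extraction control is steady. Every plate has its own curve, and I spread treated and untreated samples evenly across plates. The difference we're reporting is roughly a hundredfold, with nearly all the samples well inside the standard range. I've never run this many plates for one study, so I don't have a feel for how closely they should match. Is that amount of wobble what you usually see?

Yes, that's normal, and for nine plates it's good agreement. The usual acceptable efficiency range is 90 to 110%, and a few points of variation come simply from pipetting and fitting each dilution series. A calibrator staying within about half a cycle, with no drift, is what you'd hope for.

For scale, 0.3 cycles is roughly a 1.2-fold difference in quantity, whereas your hundredfold effect is nearly seven cycles. Each plate's own curve absorbs much of the run variation, and spreading the groups evenly keeps what's left from favoring either one.

I'd carry on with the analysis without rerunning anything. Use the quantities from each plate's curve and analyze them on a log scale, accounting for repeated samples from the same lamb if you have them. For the few outside the standard range, apply one consistent rule, and flag low ones as below the quantification limit rather than dropping them. In the methods, give the efficiency range, R-squared and calibrator variation just as you have here.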